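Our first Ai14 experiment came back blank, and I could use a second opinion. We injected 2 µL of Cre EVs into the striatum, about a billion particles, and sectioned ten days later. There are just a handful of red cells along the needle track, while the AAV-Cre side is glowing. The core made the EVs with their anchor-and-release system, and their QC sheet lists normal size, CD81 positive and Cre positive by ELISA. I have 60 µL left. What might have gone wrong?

My best bet is that the EVs lack a fusogen. The AAV side shows that the reporter works.

1. Without VSV-G or similar, little Cre escapes endosomes, and needle damage could explain your few cells. Ask the core, and request a VSV-G batch if it was omitted.
2. Cre may be tethered or outside the vesicles, which ELISA won't distinguish. Blot 20 µL, split between untreated, proteinase K and proteinase K plus Triton. Without protected free Cre near 38 kDa, release or loading needs fixing. If it's tethered and the core used an NS3 linker with inhibitor, request a drug-free batch, since washing or warming is unlikely to free it.
3. The dose may be low, calling for a more concentrated prep.

Before using more mice, put 1, 3 and 10 µL on Cre reporter cells and read at 72 hours. Strong recombination points to dose or spread in vivo, while a blank means remaking them.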